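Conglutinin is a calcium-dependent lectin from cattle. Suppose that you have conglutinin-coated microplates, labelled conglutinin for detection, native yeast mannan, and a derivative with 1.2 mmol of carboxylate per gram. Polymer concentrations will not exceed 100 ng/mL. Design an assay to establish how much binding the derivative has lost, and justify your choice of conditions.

Model answer: The task compares two substances whose best working conditions need not coincide. Under any single condition, one may be near its peak and the other well short of it, which distorts the difference between them. Aptamer sensors illustrate the danger. These DNA strands can bind their target without giving a signal at one temperature, probably because of their starting fold, so a one-temperature screen discards good candidates.

Here the candidates are a neutral and a charged polymer, and the setting to question is calcium. Adopting the customary level might overestimate the derivative's loss.

The grounds for suspicion come from human mannan-binding lectin, where 5 mM calcium can understate binding to carboxylated mannan, and 30 mM or more gives incomplete recovery. The mechanism is unsettled, but it isn't bulk depletion, so having only 0.12 µM carboxylate offers no reassurance.

Conglutinin must be tested for itself. I would titrate both polymers at 5, 30 and 100 mM calcium, each held through capture, washing and detection, with separate blanks. At each level I would divide the derivative concentration by the native concentration giving an equal, unsaturated signal. If that ratio falls while the native curve stays put, I would report the full series and take its plateau as the loss that calcium cannot repair.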